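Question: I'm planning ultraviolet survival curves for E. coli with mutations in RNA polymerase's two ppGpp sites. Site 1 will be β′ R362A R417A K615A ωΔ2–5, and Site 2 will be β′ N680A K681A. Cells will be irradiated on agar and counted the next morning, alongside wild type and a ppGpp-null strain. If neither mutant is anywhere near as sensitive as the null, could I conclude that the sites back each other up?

Best answer: An argument for redundancy requires that each component really has been taken out. Changing a handful of residues may only impair it, and an impaired component can do enough of its job to imitate a backup. For instance, a protein mutated to resist a plant protease can still yield normal-looking fragments. No second protease need be invoked, because the original one probably just shifts its cut by a residue.

Your Site 1 allele invites that mistake. It comes from low-resolution structures and preserves the hydrogen bonds to guanine, so it probably still responds to ppGpp. Since the Site 2 mutant survives damage normally, you would get two unimpressive phenotypes and infer redundancy where one site dominates.

Replace the Site 1 strain with β′ K615A I619A D622A Q623A, retaining full-length ω. This takes away base recognition, and by itself brings cells close to ppGpp-null sensitivity. Compare it with wild type and the null over your whole dose range. Before explaining any weak Site 1 phenotype, titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Wild type should bind with a Kd of roughly 17 µM, whereas a properly disabled pocket should give too little binding to fit.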